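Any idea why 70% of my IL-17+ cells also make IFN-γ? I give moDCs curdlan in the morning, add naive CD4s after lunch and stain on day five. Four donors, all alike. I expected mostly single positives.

My best bet is that you're adding the T cells too early. Curdlan-treated DCs need many hours to express integrin αvβ8 and activate TGF-β, which restrains IFN-γ in developing Th17 cells. Starting without it would skew every donor alike. Contaminating memory cells come next.

Look at the plot first, though. A thin diagonal suggests spillover, so redo compensation with fresh single stains.

Next time, using the same donors, compare your current setup with and without active TGF-β1 (20 ng/ml) against DCs primed for 48 hours. Leave them unwashed, since washing removes TGF-β and Th17-promoting cytokines. Mostly single positives in both new arms implicates missing TGF-β, so switch to 48 hours. Track total IL-17+ numbers too, and report the priming time.

If nothing shifts, sort CD45RA+ CCR7+ CD45RO-negative cells to exclude memory contamination, and test IL-12's contribution with anti-IL-12p70 (about 10 µg/ml, avoiding anti-p40, which also blocks IL-23).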